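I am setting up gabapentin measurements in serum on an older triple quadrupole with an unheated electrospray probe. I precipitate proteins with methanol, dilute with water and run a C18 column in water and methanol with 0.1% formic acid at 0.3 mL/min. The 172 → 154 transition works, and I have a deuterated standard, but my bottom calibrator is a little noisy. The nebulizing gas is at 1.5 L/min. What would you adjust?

The usual first move is to keep [M+H]⁺ and optimize the nebulizing gas, and that is right here. It can backfire when an unheated probe sprays acetonitrile-rich eluent, because higher gas and LC flows can divert a small amine into its acetonitrile adduct. Your extraction and mobile phase use methanol, so there is no acetonitrile to form that ion.

Inject a low serum calibrator through the column while raising the nebulizing gas in steps of 0.5 L/min within the instrument's range. Choose the setting with the best reproducible signal-to-noise ratio. Adjust the drying gas and desolvation temperature in the same way, then optimize collision energy. Add 172 → 137 as a confirming transition, and check both channels for interference in blank serum.

Once the settings are fixed, calibrate on the area ratio of gabapentin to its deuterated standard, using the protonated precursor for each. Run replicates at the bottom level, and accept it if accuracy is within ±20% and the CV does not exceed 20%.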